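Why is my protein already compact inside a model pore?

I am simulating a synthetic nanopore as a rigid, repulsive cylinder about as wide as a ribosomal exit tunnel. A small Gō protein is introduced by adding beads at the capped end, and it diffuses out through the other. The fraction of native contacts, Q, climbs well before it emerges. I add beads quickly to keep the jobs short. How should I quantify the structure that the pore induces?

First find out whether your feeding rate induces it. You might expect quick feeding only to suppress folding, but beads also have to travel down the cylinder. If they enter faster than they move away, they can accumulate near the cap, where being pressed together raises Q. This is possible even if the protein would normally fold only outside.

With the contact energy calibrated to experimental stability, time how long a completed, released chain takes to escape. An addition interval far shorter than that is a rough warning sign.

Next, make the wait between beads ten times longer. Collect 30 to 50 independent runs per setting and compare average Q at matching lengths, with error bars. If Q drops, keep slowing until successive settings agree, then quantify structure using the faster of that pair.

The accumulation explanation is inferred from limited ribosome modeling, and your threshold will probably depend on pore shape and friction. You can check it by seeing whether fast feeding leaves more beads inside at the same length, and whether deleting the cylinder removes the excess contacts.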